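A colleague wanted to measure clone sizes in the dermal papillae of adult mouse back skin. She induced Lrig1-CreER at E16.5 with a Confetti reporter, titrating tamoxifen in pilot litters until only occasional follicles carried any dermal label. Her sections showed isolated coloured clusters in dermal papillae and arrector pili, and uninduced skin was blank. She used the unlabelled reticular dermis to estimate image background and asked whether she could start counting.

Only occasional follicles carry label, which means this induction was sparse. Reticular dermis becomes an unsafe negative reference when E16.5 Lrig1-CreER recombination is efficient, because label then includes reticular fibroblasts, plentiful sheath cells and a few Sca1+ cells in the fat. Her pilots established the opposite condition, and clusters mainly in dermal papilla and arrector pili are just what it predicts. The blank uninduced skin also argues against leakiness. Her background estimate is reasonable, and she can count the cells in each cluster as planned.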